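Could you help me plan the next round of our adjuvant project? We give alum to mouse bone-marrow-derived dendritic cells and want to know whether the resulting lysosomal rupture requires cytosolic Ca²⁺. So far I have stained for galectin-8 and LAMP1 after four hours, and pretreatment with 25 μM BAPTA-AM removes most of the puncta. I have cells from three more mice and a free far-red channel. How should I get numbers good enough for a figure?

Put galectin-3 in that free channel and make it your measure of rupture. Galectin-8 may rely on Ca²⁺ escaping at the lesion to get there, so your chelator could be silencing the marker while alum ruptures just as many lysosomes. More repeats would only reproduce that ambiguity. Galectin-3 recruitment withstands chelation. This behaviour is known from human macrophage phagosomes, so we need to test it in your cells.

1. Check that your alum dose and four-hour time point give clear galectin-3 puncta with vehicle, with room for an increase. Adjust them if necessary.
2. Split each mouse's cells among vehicle, 25 μM BAPTA-AM and 25 μM EGTA-AM, with and without alum. EGTA is slower, so an effect confined to BAPTA suggests a fast, local signal, though off-target effects remain possible.
3. Image both galectins and LAMP1 together, and build an independent mask for each. Record galectin-3-only, galectin-8-only and double-positive compartments.
4. Take D as every galectin-3-positive compartment in a cell, regardless of galectin-8. Express it as a fraction of LAMP1 compartments if their numbers differ.
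5. Work out ΔD = mean D(alum) − mean D(no alum) for each pretreatment and mouse. Compare pretreatments paired by mouse, and make this your main panel.
6. Give galectin-8 its own panel, including the share of galectin-3-positive compartments that recruit it. Do not merge the scores.

Should ΔD stay level or climb while galectin-8 vanishes, you have probably blocked recruitment. A climb could mean either extra injury or weaker repair. Should both markers drop, confirm that less preloaded dextran escapes before claiming protection. I would run dextran for small lesions anyway, since galectin-3 mainly reports extensive damage. Avoid LC3 or ALG-2 as confirmation, because BAPTA-AM can impair their recruitment too.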